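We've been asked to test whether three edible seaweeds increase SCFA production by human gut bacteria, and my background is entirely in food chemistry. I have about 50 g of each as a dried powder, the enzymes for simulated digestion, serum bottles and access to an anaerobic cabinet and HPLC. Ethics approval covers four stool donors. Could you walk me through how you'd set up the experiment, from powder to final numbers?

I'd digest each seaweed, dialyze it and ferment it with each donor's stool separately, alongside inulin and a no-substrate blank.

Mill the powders below 0.5 mm and measure moisture and ash. Digest 10 g of each by the INFOGEST protocol, plus an enzyme-only digest for the blank, adding extra water if they gel. Dialyze at 1 kDa for 48 hours in the cold to remove salt and small sugars, then freeze-dry and record the yield. This also removes mannitol, so test undialyzed digest too if that interests you.

Five treatments in triplicate need 15 bottles per donor. Give each 200 mg of substrate (blanks get the matching share of enzyme-only digest) and 18 mL of sterile, buffered basal medium at pH 6.8, containing peptone, yeast extract, salts, hemin, vitamin K, cysteine and resazurin. Leave them in the cabinet overnight, cool if possible, until the resazurin's pink has gone.

Use stool within two hours, from donors without antibiotics for three months, and handle it at biosafety level 2. In the cabinet, make a 10% slurry in reduced phosphate buffer, strain it and add 2 mL per bottle. Crimp with butyl stoppers and shake gently at 37 °C. Withdraw 1 mL from every bottle immediately after inoculation and at 6, 24 and 48 hours, venting the gas and checking pH. Spin promptly at 13,000 g for 10 minutes and freeze the supernatant.

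Filter and run on an ion exclusion column with 5 mM sulfuric acid at 0.6 mL/min and 50 °C, detecting by refractive index or at 210 nm. Calibrate acetate, propionate, butyrate and lactate from 0.5 to 50 mM.

For each acid, subtract that bottle's own time-zero value, then the blank's increase. Food digests may still carry acids after dialysis, and the blank alone can't correct for them. Report starting concentrations, and net production in mmol per gram of substrate and of original seaweed. Average the triplicates and run an ANOVA with donor as a block, since your sample size is four. Plot donors individually, as seaweed fermentation varies widely between people. Do one practice run first, checking that inulin clearly beats the blank.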